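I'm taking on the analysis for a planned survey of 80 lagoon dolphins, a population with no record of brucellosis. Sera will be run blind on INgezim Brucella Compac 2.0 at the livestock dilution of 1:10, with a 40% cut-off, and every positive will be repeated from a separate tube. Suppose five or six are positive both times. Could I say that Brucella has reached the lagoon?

A pipetting slip is the first objection I'd expect, but repeating from separate tubes answers it.

Repetition won't expose an error that belongs to the sample, though. We would be judging a new species by borrowed settings, in an assay that sees only how much binding has been prevented. Any other obstacle to binding will look like antibody, and can do so every time.

With this kit at 1:10, roughly 7% of unexposed dolphins come up positive, probably from nonspecific or cross-reactive blocking, and 1:5 is about three times worse. Five or six out of 80 is just what a Brucella-free lagoon could give me. I couldn't announce an arrival on that.

I'll ask for the sera to be run at 1:20, using 5 µL with 95 µL of diluent and the same cut-off. On limited evidence, that eliminates the spurious positives and retains infected animals, some of which are lost at 1:40. I'll report the setting as provisional and any remaining positives as evidence of exposure, leaving claims of infection to culture and PCR.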